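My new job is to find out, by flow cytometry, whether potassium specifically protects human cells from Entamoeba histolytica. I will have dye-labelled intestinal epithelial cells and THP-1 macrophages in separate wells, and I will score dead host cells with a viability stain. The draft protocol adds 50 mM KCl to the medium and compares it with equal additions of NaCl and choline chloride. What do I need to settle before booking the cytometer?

I should run all three salts at both 12.5 and 50 mM, next to a challenge with nothing added. Sodium and choline chloride protect epithelial cells and macrophages from these amoebae too. With epithelial targets, 50 mM NaCl can come close to KCl even though it is around three times weaker. Counting cells on a cytometer won't get me around that, since any two treatments look alike once both stop nearly all the killing. The draft could have me dismiss a selective effect.

For each salt condition I also want wells without amoebae and wells with detergent, so that I can spot toxicity or interference with the stain.

If KCl protects and both controls leave killing unchanged, one dose will do from then on. If either control protects, I'll titrate all three in each cell type at 3.1, 6.25, 12.5, 25 and 50 mM. I'll include potassium sulfate at half those molarities and plot it by potassium concentration, to see whether potassium works without extra chloride.

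The salts go in just before the amoebae. At 60 minutes I'll collect floating and attached cells, stain them, subtract background death and set killing without additions to 100%. Then I'll fit the curves, make sure they follow the points, and compare half-inhibitory concentrations with their confidence intervals. I'm looking for the two potassium salts to agree and the controls to need more.

Choline may not separate cleanly from KCl in the macrophages. Nobody knows why the controls protect. Osmolarity is one possibility, and osmotically matched sorbitol is the first thing I'd try. The salts also reach the amoebae, so a claim about host channels would need its own experiment, such as silencing them.

I'll book the two-dose run now, reserve time for a titration, and, if the controls protect, claim selectivity only for a cell type whose curves separate.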